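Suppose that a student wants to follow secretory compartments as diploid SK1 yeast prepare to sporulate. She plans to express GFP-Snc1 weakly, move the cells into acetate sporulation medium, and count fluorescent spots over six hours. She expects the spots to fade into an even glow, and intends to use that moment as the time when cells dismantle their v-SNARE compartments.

Spot counts arise when enough tagged protein gathers in one place to stand out from its surroundings. They therefore depend on the fusion as well as on the compartment.

Question 1: Would an even glow establish that the compartments had been dismantled?

No. In BY4741-derived cells starved in acetate, SED5-driven GFP-Snc1 loses its spots in nearly every cell, while the equivalent Snc2 fusion remains bright on a few enlarged ones. This difference is unexplained.

Question 2: Can she assume that SK1 will behave the same way?

She should check, since the effect is known in another background and over only about two hours. She needs matched N-terminal GFP-Snc1 and GFP-Snc2 strains, imaged with the same settings before transfer and throughout the time course. For each, she should count the cells containing spots.

Question 3: What should support her conclusion?

An integral trans-Golgi marker, such as tagged Drs2 or Tlg2, can help identify the remaining spots. Loss of both SNARE signals would call for an immunoblot of fusion levels before any claim of dismantling. She should lead with GFP-Snc2 and Drs2-3xmCherry, and drop the plan to time compartment loss from Snc1 alone.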